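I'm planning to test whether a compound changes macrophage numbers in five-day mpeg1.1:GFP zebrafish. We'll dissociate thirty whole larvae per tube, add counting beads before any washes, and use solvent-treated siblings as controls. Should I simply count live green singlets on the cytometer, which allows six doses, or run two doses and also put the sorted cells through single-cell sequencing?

Most people would worry about unequal sample losses between tubes, but your early addition of beads gives you a reference for those.

I'd look instead at the step where "has the label" becomes "is the cell I want". A marker's specificity is only known for the tissues and stages where someone checked, and any other cells that display it get added to the tally. Fly geneticists run into this when a green tag for mutant ovarian cells appears in non-mutant cells at later stages, probably because its repressor can't keep up. Counting those makes a strong defect look weak.

Your tally includes metaphocytes, dendritic-like cells, NK-like cells and neutrophils. If they stay constant while macrophages decline, you will underestimate the proportional loss. If the compound expands one of them, you could report extra macrophages that don't exist.

These cells express mpeg1.1 themselves, even at five days, so neither GFP nor autofluorescence gating can define macrophages, whether for counting or for bulk RNA. Take the two-dose option. Identify macrophages by their overall expression, separating out the clusters marked by epcam, flt3, eomesa or mpx. Then multiply each sample's bead-corrected green count by its own macrophage fraction, treating the answer as an estimate because cell types may be captured unequally. Measure that fraction in controls and at both doses, since the compound may change it.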